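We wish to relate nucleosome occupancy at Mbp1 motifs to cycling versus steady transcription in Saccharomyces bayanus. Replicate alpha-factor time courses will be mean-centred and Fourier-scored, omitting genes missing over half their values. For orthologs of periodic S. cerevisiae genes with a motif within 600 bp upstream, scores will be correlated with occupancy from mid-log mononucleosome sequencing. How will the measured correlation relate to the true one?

A Fourier score measures how strongly a transcript oscillates at the cell cycle frequency, while mononucleosome coverage estimates how often its promoter motif is wrapped across the population. Mean-centring removes expression level, so a silent gene and a steadily transcribed one both score low. If many genes were silent and had closed promoters, they could create a correlation unrelated to cycling.

Few such genes should enter this set. Orthologs of periodic genes with Mbp1 motifs are largely involved in DNA replication, repair and other routine tasks of division, which growing S. bayanus must also express. Omitting genes with mostly missing values further removes undetectable transcripts. A low score here will therefore nearly always mean steady transcription, and the odd silent gene is unlikely to drive the trend.

The measured correlation should reflect the true one in direction and approximate size, weakened somewhat by ordinary measurement noise. If covered motifs really accompany steadier transcription, occupancy and periodicity score will correlate negatively.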